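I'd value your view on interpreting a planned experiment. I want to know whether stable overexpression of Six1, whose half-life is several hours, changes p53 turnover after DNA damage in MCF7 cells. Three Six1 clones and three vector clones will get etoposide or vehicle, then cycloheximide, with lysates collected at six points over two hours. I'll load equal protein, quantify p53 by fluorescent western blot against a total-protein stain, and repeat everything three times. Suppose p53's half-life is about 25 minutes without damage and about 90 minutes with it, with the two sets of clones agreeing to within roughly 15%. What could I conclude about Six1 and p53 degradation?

A negative result is informative only if the clones remain different throughout the chase. Cycloheximide stops Six1 synthesis too, so the overexpression could in principle fade. With a half-life of, say, four to six hours, however, roughly 70–80% would remain after two hours, and endogenous Six1 would decay alongside it. Erasing the difference would require much faster loss, and the most informative early points come when Six1 has barely changed.

Resolution is the other consideration. Two hours covers almost five half-lives without damage but only about 1.3 with it. The damaged samples still fall to about 40% of their starting signal, which is enough for six-point fluorescent measurements to reveal a twofold change in rate, though probably not one of 10–20%. The shift from 25 to 90 minutes also shows that the assay detects altered turnover.

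The supported conclusion is that stable Six1 overexpression has no substantial effect on p53 degradation in these MCF7 cells, either at baseline or at the tested time after etoposide, and that the roughly 3.6-fold stabilization by damage is intact. Effects around 15% or smaller remain possible. If starting p53 levels differ substantially between the groups, altered synthesis would be the likelier explanation.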